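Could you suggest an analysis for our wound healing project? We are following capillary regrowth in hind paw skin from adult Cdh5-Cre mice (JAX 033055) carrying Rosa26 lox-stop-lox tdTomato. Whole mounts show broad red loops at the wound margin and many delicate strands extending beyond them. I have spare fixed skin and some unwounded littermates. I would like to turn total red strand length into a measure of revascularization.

Some of those strands may be nerves. This driver recombines nearly all lumbar dorsal root ganglion neurons, probably through fleeting embryonic Cdh5 activity, and those ganglia supply the paw. Their axons will probably contain tdTomato, so total red length could mix reinnervation with revascularization.

1. Section lumbar ganglia from several unwounded adults and stain for NeuN and CD31. Divide the number of red neurons by all neurons counted. Vessels provide the positive control, and reporter-negative littermates reveal autofluorescence.
2. Score sympathetic ganglia separately. Stellate neurons are spared, so a dark sympathetic ganglion cannot clear the line.
3. Stain the spare skin for CD31 and the axonal marker PGP9.5. Measure only CD31-positive tubes and their connected sprouts, excluding lymphatics, per unit of wound area.
4. For future genetic labeling, consider Tie2-Cre (JAX 008863). It spares dorsal root ganglion neurons, although it also marks blood lineages.

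The evidence for neuronal labeling comes from few animals and one Rosa26 allele, so let the first step settle what happens in your cross.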